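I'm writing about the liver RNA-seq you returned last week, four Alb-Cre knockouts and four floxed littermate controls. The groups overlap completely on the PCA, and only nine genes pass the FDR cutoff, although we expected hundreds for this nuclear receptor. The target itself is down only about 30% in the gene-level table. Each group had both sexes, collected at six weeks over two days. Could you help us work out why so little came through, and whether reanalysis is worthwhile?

Reanalysis is worthwhile. Most likely, sex and collection differences are obscuring the genotype effect, while the gene-level count understates the knockout because transcripts lacking the floxed exon are still counted. Incomplete deletion is the main alternative. We would check in this order:

1. Examine coverage and splice junctions at the floxed exon in every sample. Near-total loss confirms deletion, while a control-like knockout or a depleted control suggests a swap or genotyping error.
2. Color the PCA by sex and day, confirming sex with Xist and Ddx3y. Sex strongly affects liver expression by six weeks, so refit with sex, day and genotype, provided they are not confounded.
3. Inspect known receptor targets and run a ranked gene set test, which can detect coordinated changes below the FDR cutoff.
4. If the exon persists in all knockouts, check liver DNA for recombination and blot for protein. Alb-Cre is usually efficient by six weeks, although non-hepatocytes retain the floxed allele.

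If deletion is clean and known targets remain flat, the receptor may need an agonist or dietary challenge to reveal its effects. Less likely, the floxed allele may make little protein even without Cre, despite detectable transcript, leaving both groups deficient. If it has never been validated in liver, blot your floxed controls beside wild type. For a repeat, use five or six mice per genotype of one sex, at eight to twelve weeks, with matched feeding and time of day.

To start, please send the floxed exon coordinates and each animal's sex, litter and collection time.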